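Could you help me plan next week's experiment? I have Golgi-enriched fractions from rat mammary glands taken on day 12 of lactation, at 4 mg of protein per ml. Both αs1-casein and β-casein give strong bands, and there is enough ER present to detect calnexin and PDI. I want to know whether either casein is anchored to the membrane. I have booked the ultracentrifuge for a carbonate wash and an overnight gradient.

Keep the booking, but change the wash. In casein-packed organelles, carbonate at pH 11.2 leaves some soluble content behind, even when reinforced with saponin, DTT and 1 M KCl. Part of it floats, so your gradient would exaggerate anchoring.

Instead, take the micelles apart while permeabilising the membrane. Bring 25 µl of your fraction to 250 µl with 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20, 0.1% saponin and protease inhibitors. Stay at 4°C throughout. After 30 minutes, spin for an hour at 110,000 g and save the supernatant. Wash for 15 minutes in 10 mM HEPES pH 7.4 and spin again.

Put the resuspended pellet in 2 ml of 60% sucrose beneath 2 ml of 40% and 0.5 ml of 10%. After 15 hours at 35,000 g, the upper three 1 ml fractions hold your membranes.

Expect calnexin and some αs1-casein there, without detectable β-casein. The buffer's advantage is only qualitatively established, so confirm against an unpermeabilised aliquot that essentially all PDI reached the supernatant.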